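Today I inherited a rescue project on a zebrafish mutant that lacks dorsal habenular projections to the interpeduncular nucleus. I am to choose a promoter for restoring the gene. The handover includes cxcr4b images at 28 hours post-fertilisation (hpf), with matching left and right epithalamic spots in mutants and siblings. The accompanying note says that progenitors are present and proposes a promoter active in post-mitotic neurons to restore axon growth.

Spots like these arise because pineal projection neurons express cxcr4b on both sides of the midline, at an age when habenular expression is absent or confined to a few leftward cells. They could look identical in a fish without habenular progenitors, leaving my construct no neurons to rescue.

Before cloning, I'll compare mutants with reliably positive siblings at around 36 hpf, counting cxcr4b only in the habenulae and excluding the pineal. I'll back that up with brn3a at 48 hpf. If both are gone, I need a promoter that acts earlier.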